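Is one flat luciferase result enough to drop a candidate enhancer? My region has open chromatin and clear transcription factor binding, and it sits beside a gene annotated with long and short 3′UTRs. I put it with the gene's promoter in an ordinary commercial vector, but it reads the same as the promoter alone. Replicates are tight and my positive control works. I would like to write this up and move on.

Light in this assay comes from transcripts that were first made and then cleaved and polyadenylated. Ordinary vectors handle the second step with the SV40 late site, which is so efficient that an enhancer acting on cleavage has nothing left to improve. For now, write "no detected transcriptional enhancement, with processing untested."

Before dropping the region, look up your gene's proximal polyadenylation site. It is probably weak if the short isoform stays under roughly 30% in most cell types. In copies of both plasmids, exchange the entire SV40 site for about 100 bp spanning the proximal site and its flanking processing elements.

Transfect all four at equal molarity. Divide the enhancer's normalized fold change in the proximal pair by its fold change in the SV40 pair to estimate the processing effect. Show both fold changes too, because an SV40 decrease inflates the quotient. Real improvement should also reduce read-through by RT-qPCR.

This mechanism has few established examples, so perturb the genomic region and measure isoforms alongside total mRNA, with and without stimulation.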